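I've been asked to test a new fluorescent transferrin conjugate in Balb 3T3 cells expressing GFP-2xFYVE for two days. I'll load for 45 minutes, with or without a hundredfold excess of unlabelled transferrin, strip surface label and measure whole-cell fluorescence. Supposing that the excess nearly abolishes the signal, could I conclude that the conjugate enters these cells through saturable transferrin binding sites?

Both samples carry a reporter on live machinery, and reporters can meddle, as when a tagged yeast prion fragment hides a mutation's effect on aggregate size. Expressed 2xFYVE sequesters PI3P and, like Vps34 inhibition, can abolish the central Rab11a compartment, even in dimmer cells with normal transferrin release.

That may well happen here, but it would mislead me only if I were asking about the route inside. My question concerns competition for entry, and rearranged endosomes can't make nonspecific uptake competable by transferrin.

So yes, the conclusion would hold. I'll run the competition as planned, subtract the background from cells given no conjugate, and report the fraction of uptake blocked.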